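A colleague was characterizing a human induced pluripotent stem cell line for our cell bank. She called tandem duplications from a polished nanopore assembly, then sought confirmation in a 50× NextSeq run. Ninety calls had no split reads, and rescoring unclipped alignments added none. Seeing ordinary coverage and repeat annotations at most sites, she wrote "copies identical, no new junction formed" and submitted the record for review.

Checking coverage and then blaming identical copies is customary, but it tests neither whether the junction is new nor whether it was read correctly. Reads from either copy, including error-ridden ones, fill the coverage track. In human Illumina data, reference-like junctions explain only a small minority of unsupported duplications.

I would ask her for two numbers per call, both obtained on a trustworthy allele. She should take variants at least 4 kb apart and assemble each carrier haplotype with 2 kb on either side. At least three spanning long reads should agree closely, with just the expected duplication and no leftover variants. Otherwise, nanopore consensus errors could pass for novelty.

The first number is distinctiveness. Of all read-length windows over the breakpoint, what fraction score higher once the duplication alone is written into the reference? The second is how many NextSeq reads, mapped to the allele, span the breakpoint with no mismatch or indel.

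Her explanation is reasonable below 0.3. At 0.5 or more, fewer than five such reads points to poor sequencing, provided confirmed duplications have substantially more. That would not identify a mechanism such as GC bias.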